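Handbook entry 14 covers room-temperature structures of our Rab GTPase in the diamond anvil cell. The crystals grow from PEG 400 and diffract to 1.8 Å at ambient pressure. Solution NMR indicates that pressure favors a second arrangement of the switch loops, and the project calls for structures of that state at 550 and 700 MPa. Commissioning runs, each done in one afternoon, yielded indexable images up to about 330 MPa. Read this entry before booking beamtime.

Book a session that includes a night, because the crystal should rest well below its transition before crossing it. Uninterrupted compression is thought to create mixed conformers that ruin long-range order. It can make the usable pressure range look half its real size or less.

1. Stabilize the crystals in pressure medium, so that solvent damage is not mistaken for pressure damage. Try mother liquor enriched to 55–65% PEG 400 and confirm that they tolerate it.
2. Collect an ambient reference in that medium, since concentrated PEG can bind and order loops.
3. For any new crystal form, compress a spare while following resolution and cell volume until diffraction fails. NMR cannot supply this threshold, because packing shifts the equilibrium.
4. Take a fresh crystal to about two-thirds of the threshold, which is 220 MPa for our present form. Verify that volume is still falling linearly, as this indicates that you are short of the transition.
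5. **Leave it there for 12–16 hours.** This is the decisive step, as the lattice appears to need a long time to switch cooperatively. Waiting at the target cannot be trusted to restore lost order. Weaker spots during the hold are no reason to unload.
6. Measure the pressure again, because it can drift, and then ascend. Increments of 50 MPa every 5–10 minutes are sensible, though unvalidated.
7. Collect at each target once pressure and cell dimensions stop changing, so that all frames describe one state.
8. Plot volume against pressure. A break, even an expansion, signals the transition.
9. If diffraction is lost, repeat with a new crystal and a longer or differently placed hold. The procedure has a narrow experimental basis, and its best settings are unknown. It is unlikely to rescue a protein that unfolds or a conformer that cannot fit the lattice.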